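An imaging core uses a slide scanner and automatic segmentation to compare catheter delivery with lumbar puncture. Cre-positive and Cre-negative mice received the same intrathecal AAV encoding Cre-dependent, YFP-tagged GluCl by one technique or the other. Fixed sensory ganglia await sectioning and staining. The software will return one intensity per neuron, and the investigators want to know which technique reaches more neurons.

Each intensity equals background plus a signal that grows with target abundance. Scarce channel protein can leave expressing neurons within background even after immunostaining, so no software cutoff separates them. The resulting undercount is unquantified, though adjacent sections allow a check.

Amplified in situ hybridisation for YFP mRNA removes the dependence on protein, so scan that instead. Identically processed negative-probe sections supply background alone, giving cutoff = mean + 2 standard deviations. Divide neurons above it by all neurons scored. Cre-independent transcripts also pass this cutoff, so measure leak in each technique's injected Cre-negative mice.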